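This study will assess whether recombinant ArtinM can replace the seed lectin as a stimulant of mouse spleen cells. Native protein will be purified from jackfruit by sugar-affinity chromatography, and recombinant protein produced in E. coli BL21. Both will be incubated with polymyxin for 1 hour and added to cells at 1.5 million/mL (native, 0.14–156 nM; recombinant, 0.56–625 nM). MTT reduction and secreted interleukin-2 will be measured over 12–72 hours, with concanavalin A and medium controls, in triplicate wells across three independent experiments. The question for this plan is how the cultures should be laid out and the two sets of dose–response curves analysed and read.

I first wonder about polymyxin, which binds endotoxin but can itself harm cells at tens of µg/mL. Holding it at roughly 5–10 µg/mL in every well should avoid that. It misses bacterial lipoproteins, which could raise MTT through B cells, but these should yield little IL-2.

Next I consider leftover elution sugar, which would compete for the native lectin. That needs roughly millimolar mannose, and ordinary dialysis followed by dilution leaves far less.

MTT also reflects metabolism, and lectins clump cells, so I would dissolve the formazan without aspirating and let IL-2 lead the comparison.

The plan looks workable. I would put both dilution series on each plate from the same spleen suspension, with separate plates per time point, and include medium and concanavalin A with and without polymyxin, cell-free blanks and boiled recombinant protein. I would express both concentrations per subunit, since oligomeric states may differ. After averaging triplicates, I would fit each experiment and time separately, comparing paired log EC50 values and maxima, and treating any high-dose downturn separately. IL-2 should be clearest around 24–48 hours, before consumption lowers it. Parallel curves with equal maxima would support replacement at an adjusted dose, whereas a lower plateau, or MTT activity without IL-2, would not.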